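Dear student,

Anyone developing an antibody test would assume that pooling useful peptides in one well adds their signals together. With the total peptide fixed, though, the mixture typically reads below the best peptide alone. Each addition takes space from the rest, probably leaving antibodies too few matching neighbours to grip with both arms.

Software that grades assembled transcripts meets a similar difficulty. It shares out sequencing reads as evidence, and a long sequence can take all those belonging to a shorter one contained within it. The short one scores at the bottom despite being accurate. The mechanisms differ, but each reading falls because something else has claimed a finite resource.

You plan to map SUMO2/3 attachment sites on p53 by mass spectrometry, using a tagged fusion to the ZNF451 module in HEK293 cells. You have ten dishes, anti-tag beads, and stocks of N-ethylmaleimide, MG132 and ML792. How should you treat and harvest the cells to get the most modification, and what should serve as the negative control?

Your fusion also draws on a common stock, so ask of each treatment whether it strengthens other claimants. Blocking the proteasome preserves many SUMO-bearing proteins. They resemble the long transcript, holding SUMO2/3 that your p53 might otherwise receive, and its rarer sites could slip below detection.

Leave out MG132, then. It can reduce modification by this module, probably through a shortage of free SUMO2/3. Express for 24 to 48 hours, lyse cold with 20 mM N-ethylmaleimide, and immunoprecipitate. Since experience differs between laboratories, first compare small wells with and without MG132, and adopt it only if the signal improves. Build your negative control with both SUMO-interacting motifs mutated, as changing just one can leave activity in cells.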